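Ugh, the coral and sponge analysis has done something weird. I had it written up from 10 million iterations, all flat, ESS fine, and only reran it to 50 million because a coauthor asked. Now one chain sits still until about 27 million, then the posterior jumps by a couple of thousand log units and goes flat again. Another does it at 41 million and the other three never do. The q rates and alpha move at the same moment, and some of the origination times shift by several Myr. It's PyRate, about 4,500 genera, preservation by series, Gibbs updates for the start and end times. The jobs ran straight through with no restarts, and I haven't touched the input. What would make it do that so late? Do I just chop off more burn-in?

Most likely it's the Gibbs updates combined with gamma preservation heterogeneity (your alpha means -mG is on). On large datasets that pairing can sit flat without converging, probably because q, alpha and thousands of ranges struggle to move together. Don't just chop more burn-in: ESS only describes the region visited, so all five chains are suspect and the write-up is provisional.

Rerun with -se_gibbs but without -mG, starting at 10 million iterations and extending until every ESS exceeds 200. Before pooling, overlay the runs' q rates series by series, including different seeds on identical ages to separate nonconvergence from dating uncertainty. Check against the default sampler on a subset. State that this model ignores preservation differences among genera. If those matter, try -mG with the default sampler on smaller groups, and keep it with Gibbs only if long independent runs agree.

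In the old logs, check whether both chains jumped to the same values, though a higher posterior isn't automatically better. Look for extreme alpha, runaway q in one series, or ranges collapsing onto the fossils. You can continue both states using -restore_mcmc without -se_gibbs. If the new one decays, suspect a numerical or sampler problem and send the logs to the developers. If one sparse series is responsible, merge it with a neighbour or tighten the prior with -pP.

Should disagreement persist, report it as unresolved, without pooling. Plot rates through time for each state now, since your conclusions may survive either way.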